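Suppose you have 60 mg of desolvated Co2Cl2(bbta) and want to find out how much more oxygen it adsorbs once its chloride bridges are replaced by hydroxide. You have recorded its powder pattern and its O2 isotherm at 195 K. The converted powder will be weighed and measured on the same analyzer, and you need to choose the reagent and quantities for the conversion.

Measured uptake is roughly (1 − f) times the pure framework's uptake, where f is the nonporous mass fraction. KOH can raise f by forming Co(OH)2, probably because concentrated hydroxide extracts cobalt. You therefore want dilute hydroxide with a large reserve.

For 1 M aqueous ammonia, [OH⁻] ≈ √(Kb × C) = √(1.8 × 10⁻⁵ × 1) M, or about 4 mM, continually replenished. Released chloride must also be removed, so use three fresh 60 mL portions, each for 24 hours at room temperature.

This reasoning is unproven and laboratories' results vary, so check purity by diffraction and elemental analysis.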